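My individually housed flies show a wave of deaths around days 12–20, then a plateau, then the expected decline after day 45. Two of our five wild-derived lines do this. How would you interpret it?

My best bet is a vulnerable subgroup in those two lines that dies early, leaving the rest to age normally. I'd consider these causes in order:

1. A deleterious variant or inversion is still segregating. Set up about ten single-pair families per line and see whether the wave runs in particular families.
2. Some flies carry an infection. Bleach embryos, rear them on fresh food and compare with untreated controls. Wolbachia survives bleaching, so check it by PCR.
3. These lines tolerate wet housing, drying or sticky food poorly. If you use film-sealed wells, check this first, since condensed droplets appear to kill some strains more readily than others. Look for wet or stuck flies and deaths that rise with days since transfer. Transfer every two days, randomize positions and see whether the wave shrinks.

First split your existing deaths by sex, rearing bottle and tray, since clustering may give you the answer. If the wave recurs in a clean, density-controlled cohort with frequent transfers, treat it as a line trait and analyze early and late mortality separately.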